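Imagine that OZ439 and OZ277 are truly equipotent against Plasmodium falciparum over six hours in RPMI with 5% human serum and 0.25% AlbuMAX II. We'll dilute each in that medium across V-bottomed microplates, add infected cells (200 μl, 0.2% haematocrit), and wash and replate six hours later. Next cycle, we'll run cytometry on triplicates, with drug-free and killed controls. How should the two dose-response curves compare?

OZ439 is the more lipophilic compound, so I'd follow where it goes during exposure and washing. Well walls and membranes could take up some and make it look weaker, but a twofold shift would require losing about half the available drug. Your serum and AlbuMAX supply roughly 4 to 5 mg/ml albumin, plus lipids, which keep it in solution in competition with a small plastic surface and only 0.4 μl of cells. You also dilute in that medium, avoiding the larger losses expected in plain buffer. Protein binding itself is already included in your premise of equal potency in this medium.

The opposite risk is that retained OZ439 keeps acting after six hours and looks stronger. Even a modest deposit on the walls could matter if it leached back throughout the remaining culture period. However, replating leaves that reservoir behind, and repeated washes in complete medium should extract most of the reversibly cell-associated drug.

I'd therefore expect the curves to roughly overlap, with similar six-hour IC50 values once survival is scaled between the drug-free and killed controls. Use fresh tips along the dilution series, wash three or four times in complete medium, and make sure the replating is into unused wells.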